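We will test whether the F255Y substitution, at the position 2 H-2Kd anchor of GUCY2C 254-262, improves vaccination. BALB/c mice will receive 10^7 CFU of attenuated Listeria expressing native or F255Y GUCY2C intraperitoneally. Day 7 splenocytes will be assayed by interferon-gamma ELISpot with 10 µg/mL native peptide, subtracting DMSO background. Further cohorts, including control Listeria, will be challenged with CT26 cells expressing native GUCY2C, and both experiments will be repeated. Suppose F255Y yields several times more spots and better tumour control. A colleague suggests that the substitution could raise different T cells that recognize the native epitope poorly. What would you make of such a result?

I would conclude that F255Y is the better vaccine against native GUCY2C in this model, provided the result holds in the planned repeats.

Your colleague's concern can apply to altered peptides, because an anchor change sometimes shifts the surface that the T cell receptor sees. It would undermine the conclusion if you had measured responses only to the altered peptide, or challenged with a tumour carrying the substitution. Both of your readouts use the native sequence. T cells that recognize only F255Y would not produce spots in this ELISpot, so the extra spots represent more cells responding to the native epitope.

A peptide concentration of 10 µg/mL is high enough to activate low-avidity cells, so the ELISpot alone would leave some doubt about their usefulness. The tumour challenge answers that doubt. CT26 cells must process native GUCY2C and present it themselves, and a response that recognized it poorly would not be expected to give better control than the native vaccine. The control Listeria group accounts for nonspecific effects of the vector.

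The result also makes structural sense. Position 2 is buried in the groove, and H-2Kd strongly prefers tyrosine there, so more stable presentation and stronger priming are the likely explanation. The two vaccines may recruit somewhat different clones, but that would not alter the finding that F255Y raises more native-reactive T cells and protects better.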